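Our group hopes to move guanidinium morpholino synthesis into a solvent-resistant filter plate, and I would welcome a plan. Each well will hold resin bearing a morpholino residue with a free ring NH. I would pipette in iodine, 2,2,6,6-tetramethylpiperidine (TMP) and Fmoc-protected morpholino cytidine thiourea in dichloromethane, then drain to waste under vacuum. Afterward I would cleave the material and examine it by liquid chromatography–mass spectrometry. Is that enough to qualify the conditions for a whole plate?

Compare two bases first, and save the liquid you drain. In solution in dichloromethane, iodine coupling of Fmoc-protected morpholino thymidine thiourea to morpholino uridine gives TMP adducts as the major side products. Excess N-ethylmorpholine (NEM), which has no NH, improves that yield with the Fmoc protecting group intact. That finding is not established for a cytidine monomer on resin. If it carries over, TMP would consume your monomer and the adduct could wash away, leaving an unexplained weak coupling.

1. Put equal amounts of resin into two wells, and confirm that the thiourea dissolves in dry dichloromethane.
2. Add iodine, then base, then thiourea. Use your planned TMP charge in one well. In the other, start with 10–20 equivalents of NEM relative to thiourea. Keep everything else identical.
3. Agitate both at room temperature for the same time, with an hour as an initial choice.
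4. Drain each well into its own vial. Sulfur precipitates in these couplings, so keep the additions manual and watch that the filters drain.
5. Wash and cleave both resins identically, and add equal amounts of internal standard.
6. Analyze the cleaved material and both drained solutions. The product's neutral mass is thiourea + amine − 33.99 Da, allowing for groups removed during cleavage. The TMP adduct is thiourea + 107.16 Da, and Fmoc loss subtracts 222.07 Da.
7. Compare product peak areas relative to the standard. An adduct missing from the cleaved sample alone does not clear TMP.

If both wells couple poorly and no adduct appears anywhere, investigate solubility, water and activation. If TMP gives a good yield with little adduct, use it for the plate. If NEM gives clearly more product, try 5, 10 and 20 equivalents and run the plate at the loading beyond which the yield stops improving.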